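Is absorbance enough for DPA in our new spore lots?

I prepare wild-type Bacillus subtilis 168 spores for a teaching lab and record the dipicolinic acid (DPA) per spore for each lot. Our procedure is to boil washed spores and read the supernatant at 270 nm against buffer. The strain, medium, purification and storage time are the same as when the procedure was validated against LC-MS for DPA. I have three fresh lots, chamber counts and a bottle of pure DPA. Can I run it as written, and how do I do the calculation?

Yes, run it as written.

Absorbance becomes misleading when a sample carries an unknown amount of other material that absorbs at 270 nm, such as nucleotides or protein. That is a concern with a new mutant or an untested preparation method, because spores with hardly any DPA can read high even before heating. Those samples need their own unboiled controls and confirmation by terbium fluorescence.

Your strain and preparation method, however, have already been validated against an assay that identifies DPA specifically, and you have changed nothing. You therefore have good grounds to read A270 as DPA.

1. Mix each lot well and use your chamber counts to put the number of spores your procedure specifies into a known volume of its usual buffer.
2. Boil for the validated time in securely capped tubes, so that evaporation does not concentrate the extract.
3. Cool the tubes, pellet the spores and transfer the clear supernatant. Avoid the pellet, since particles scatter light.
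4. Prepare a dilution series of pure DPA in the same buffer, following your procedure and covering the range you expect.
5. Zero on buffer in a quartz or other UV-transparent cuvette, then read standards and extracts at 270 nm. Dilute and reread anything above the linear range.
6. Fit a straight line to the standards. The extract concentration is (A270 − intercept) / slope, multiplied by any dilution factor.
7. Calculate DPA per spore = concentration × extract volume / number of spores in the tube. A concentration in µmol per liter and a volume in liters give µmol per spore, which you can multiply by 10^9 to get femtomoles.
8. Record each lot separately, with its count and standard curve.

Revisit the validation if you ever change the strain or the way you prepare the spores. For these three lots, the boiled reading against buffer is sufficient.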